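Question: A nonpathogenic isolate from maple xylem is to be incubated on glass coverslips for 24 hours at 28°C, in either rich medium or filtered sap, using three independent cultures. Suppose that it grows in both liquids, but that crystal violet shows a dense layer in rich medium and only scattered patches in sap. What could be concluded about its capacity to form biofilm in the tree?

Model answer: The inference runs from a partial replica of a habitat to the whole. When a behaviour fails to appear in a replica, the reason may lie in whatever was omitted. This experiment includes the tree's sap and omits its vessel walls. It would establish only that the isolate forms little biofilm in sap on glass. Calling it a poor biofilm former in maple could badly understate its ability.

Growth is not the only limit on biofilm in sap. The surface can be one too, probably because xylem bacteria normally attach to cellulose-rich walls. To find out, repeat the experiment with additional coverslips coated in carboxymethyl cellulose–dopamine at 5, 10 and 20 mg/mL. Add 20 µL of 1 M NaOH per mL, leave overnight at 37°C and rinse three times. Include uninoculated coverslips for every condition, because the negatively charged coating may retain the positively charged stain, and image at least ten fields each. Recovery in sap would not prove that cells recognise cellulose, since wettability also changes, but it would expose the original result as a false negative.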